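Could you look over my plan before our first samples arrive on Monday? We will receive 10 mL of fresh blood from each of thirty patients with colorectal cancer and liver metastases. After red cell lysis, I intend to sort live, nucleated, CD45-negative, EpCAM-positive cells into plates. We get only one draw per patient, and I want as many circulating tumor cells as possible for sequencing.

Change the CD45 gate, because some real tumor cells carry CD45, possibly acquired from leukocyte vesicles, and you would send them to waste. Identify leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 pooled in one channel. Sort all lineage-negative, EpCAM-positive cells, using CD45 in its own channel only to subdivide them. Tumor cells can also carry CD3, CD14 or CD16, so give lineage-positive, EpCAM-positive events their own plate. Image those, and ideally profile their copy number, before counting or discarding them. The gain varies widely, so record each subset for every patient.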